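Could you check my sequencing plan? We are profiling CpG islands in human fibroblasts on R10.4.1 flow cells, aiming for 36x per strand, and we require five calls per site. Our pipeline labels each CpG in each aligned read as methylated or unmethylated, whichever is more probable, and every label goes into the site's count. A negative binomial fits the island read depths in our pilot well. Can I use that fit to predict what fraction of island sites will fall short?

Yes, use the fit. Coverage models become misleading when a pipeline discards low-confidence calls before applying the minimum. Those rejections cluster at certain sites, especially in islands, so a deeply sequenced position can end up with almost nothing. Your pipeline counts every label. Usable calls therefore equal total calls, and a site falls short only when too few reads cover it.

Scale the pilot's mean island depth to the planned yield, keeping strands separate if that is how you will analyze them. With that mean and the fitted dispersion, add the probabilities of zero through four calls. In R, this is pnbinom(4, size = theta, mu = m), where m is the expected island depth and theta is the fitted size parameter. Multiply by the number of island sites to get the expected number missing.

Make sure the fit included positions with zero coverage, and keep the library preparation the same as in the pilot. If the predicted shortfall is acceptable for your question, go ahead and book the run.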